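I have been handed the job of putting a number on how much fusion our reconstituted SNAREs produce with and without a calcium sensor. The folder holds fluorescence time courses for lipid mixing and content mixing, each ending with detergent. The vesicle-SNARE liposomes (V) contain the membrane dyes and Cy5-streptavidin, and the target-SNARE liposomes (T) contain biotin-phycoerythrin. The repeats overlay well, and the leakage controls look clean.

Before I quote any plateau, I need to know whether it survives moving the probes to the other population. Every repeat here shares one arrangement, so they would all share its bias. With synaptotagmin-1 C2AB, reversing the labels can greatly weaken both signals. Dye transfer without fusion, or a few V liposomes fusing repeatedly, might explain that, although neither is proven.

So I need four batches. V1 and T2 get 1.5 mol% each of Marina Blue-PE and NBD-PE, plus trapped Cy5-streptavidin. T1 and V2 get biotin-phycoerythrin. I will start at 1:600 protein:lipid and 0.25 mM lipid per population, loading each content probe at 4 µM, since excess Cy5-streptavidin may widen the difference.

A poor batch could fool me, so I must match lipid concentration, protein incorporation, size and probe spectra with and without detergent.

Then comes the decisive part: V1 + T1 beside V2 + T2, for every condition, across independent preparations. I will keep 5 µM unlabeled streptavidin outside, except in the content signal's detergent calibration. If we have Munc18-1, Munc13-1, NSF and αSNAP, together they should provide an efficient, nearly symmetric reference.

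I also need scales. At several dye densities in both membranes, I will calculate E = 1 − F/F₀ from donor intensity before (F) and after (F₀) detergent, corrected for dilution. From density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% at my density. I will titrate the content probes against each other too, expecting Cy5-streptavidin to saturate near 1:1 while phycoerythrin can still add signal at fourfold excess.

My report will show each orientation separately. If they differ beyond preparation variability, I cannot call either one, or their mean, the extent of fusion. If they agree, calibrated content mixing can support a number. There is no correction factor I can borrow.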